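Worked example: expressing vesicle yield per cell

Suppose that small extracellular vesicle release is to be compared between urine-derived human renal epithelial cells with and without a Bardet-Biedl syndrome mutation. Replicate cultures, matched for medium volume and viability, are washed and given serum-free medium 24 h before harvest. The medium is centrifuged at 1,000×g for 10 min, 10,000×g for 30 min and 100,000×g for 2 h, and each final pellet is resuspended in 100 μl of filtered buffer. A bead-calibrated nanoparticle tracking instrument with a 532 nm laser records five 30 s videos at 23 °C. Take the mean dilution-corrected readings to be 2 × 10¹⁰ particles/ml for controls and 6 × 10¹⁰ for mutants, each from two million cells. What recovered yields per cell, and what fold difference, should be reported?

First convert each concentration to a total, using the resuspension volume of 0.1 ml.

Controls: 2 × 10¹⁰ particles/ml × 0.1 ml = 2 × 10⁹ particles.

Mutants: 6 × 10¹⁰ particles/ml × 0.1 ml = 6 × 10⁹ particles.

The instrument counts anything that scatters enough light, so could particles from the medium be inflating these totals? The main source would be serum, but the cells were washed and kept serum-free, and the resuspension buffer was filtered. The remaining background should be small beside billions of particles. With matched medium volumes, it would also add equally to both groups, slightly shrinking the ratio, so it cannot explain the mutants' excess.

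Next divide by cell number.

Controls: (2 × 10⁹) ÷ (2 × 10⁶) = 1,000.

Mutants: (6 × 10⁹) ÷ (2 × 10⁶) = 3,000.

The recovered yields over 24 h are therefore **1,000 particles per cell for controls and 3,000 for mutants, a threefold higher yield from the mutant cells**.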